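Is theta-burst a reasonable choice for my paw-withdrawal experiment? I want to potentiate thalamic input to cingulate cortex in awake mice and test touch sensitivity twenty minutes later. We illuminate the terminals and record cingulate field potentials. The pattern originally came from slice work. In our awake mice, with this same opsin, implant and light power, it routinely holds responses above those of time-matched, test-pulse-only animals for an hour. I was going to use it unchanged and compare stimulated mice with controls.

Yes, use it unchanged. Trouble arises when success in slices is the only reason to expect an effect in an awake animal. Outcomes are uneven across laboratories and pathways, so that expectation always needs a local check. For example, limited evidence suggests that mouse orbitofrontal input to dorsomedial striatum hardly changes after theta-burst or 5 Hz, although minutes of 60 Hz depress it substantially.

You already have that check. Your protocol potentiates this pathway in awake mice under the same conditions, relative to controls that account for drift, and for longer than your behavioral test requires. There is no reason to screen alternatives.

Randomize the mice to theta-burst or test pulses alone, record the usual baseline, and have someone blind to group measure withdrawal at twenty minutes. Convert the field responses to percentages of baseline and average the electrodes within each mouse. Then report the group differences in response change and in withdrawal, each with a confidence interval. Those recordings will also document potentiation in this cohort.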